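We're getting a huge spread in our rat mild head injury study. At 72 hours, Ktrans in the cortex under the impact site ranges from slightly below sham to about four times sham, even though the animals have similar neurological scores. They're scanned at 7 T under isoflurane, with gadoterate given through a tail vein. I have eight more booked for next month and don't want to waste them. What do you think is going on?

My best bet is real variation in the injury. Mild impacts open the barrier unevenly, and neurological scores are too coarse to track that. First compare contralateral cortex, temporalis muscle and shams: tight values there point to biology, while similar scatter points to measurement.

1. Impacts may differ. Check whether high values go with skull fracture, T2 oedema or T2* bleeding, then standardise position, head support and body weight, and log impact velocity.

2. The barrier may be resealing at different rates by 72 hours. An additional scan at 4 to 24 hours would show whether low animals ever leaked.

3. Tail injections may be partly extravasating, giving weak or slow muscle enhancement. Warm the tail, confirm catheter flashback, use a pump, and measure individual input functions or normalise to muscle.

4. The region may include enhancing meninges. Exclude the surface voxels and see whether the high values fall.

5. Isoflurane depth alters perfusion. Hold it near 1.5 to 2%, with matched duration and body temperature at 37°C.

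Values slightly below sham are probably just noise around no leak. Reanalyse the existing scans before next month, set exclusion rules in advance, and keep two of the eight as shams. Perfuse them all after the final scan and stain for IgG, which gives you an independent measure of leakage if Ktrans stays noisy.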